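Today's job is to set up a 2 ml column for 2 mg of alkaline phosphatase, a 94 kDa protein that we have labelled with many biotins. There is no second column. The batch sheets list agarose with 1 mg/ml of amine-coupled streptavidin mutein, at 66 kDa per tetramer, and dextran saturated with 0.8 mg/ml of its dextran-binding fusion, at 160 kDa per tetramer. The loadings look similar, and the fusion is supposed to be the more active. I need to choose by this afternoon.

Above all, I must count the ligand molecules in each millilitre and multiply by what each one binds. Dividing mg/ml by kDa and multiplying by 1,000 gives about 15 nmol/ml for the agarose and only 5 for the dextran. The similar weights hid a threefold gap, because much of the fusion's mass is anchor.

Orientation does help. With two accessible pockets and an assumed efficiency of 0.75, an anchored tetramer takes 1.5 enzymes, against 1.0 for a coupled tetramer at 0.5. Yet the products are 7.5 and 15 nmol/ml, so choosing on activity alone would cost me half my capacity.

At 0.094 mg per nmol, my 2 ml bed should saturate near 2.8 mg with agarose and 1.4 mg with dextran. Keeping to 80% leaves about 2.3 and 1.1 mg. I am choosing the agarose.

I cannot be sure these efficiencies carry over to this enzyme. Before the real run, I will give a small portion of resin excess enzyme for half an hour, account for everything that flows or washes through, and see how much of the remainder elutes.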